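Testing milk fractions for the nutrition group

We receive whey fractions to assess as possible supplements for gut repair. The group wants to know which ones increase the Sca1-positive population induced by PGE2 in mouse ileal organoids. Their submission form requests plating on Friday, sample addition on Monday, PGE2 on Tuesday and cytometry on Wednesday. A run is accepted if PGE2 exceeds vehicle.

Friday to Monday is 72 hours, about when spontaneous YAP activity fades. Fractions that merely sustain YAP could then test negative, although PGE2 still passes.

1. Add fractions one day after plating, while YAP is active.
2. Refresh with or without PGE2 next day, and harvest everything 24 hours later, so backgrounds match.
3. Calculate (combination − PGE2) − (fraction − vehicle) to isolate enhancement.
4. Require enhancement by 500 µM melatonin, because PGE2 cannot validate the timing.
5. Compare early and late starts for priority fractions, because whey's timing dependence is unknown.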